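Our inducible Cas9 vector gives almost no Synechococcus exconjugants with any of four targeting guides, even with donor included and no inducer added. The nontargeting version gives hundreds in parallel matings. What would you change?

I'd tighten Cas9 control first. Your control suggests that mating works and Cas9 alone is tolerated, so leaky cutting is probably killing cells before they can repair. Simply weakening the promoter or ribosome binding site can leave too little induced Cas9 to edit every chromosome copy. Try strong Ptrc, with its 5′ UTR and constant region, followed by tight theophylline riboswitch B. This suits Synechocystis but may not transfer, so check for plentiful uninduced colonies, heavy killing on induction and edited survivors. Induce only established exconjugants, testing 0.25 to 2 mM theophylline.

Before rebuilding, check that the donor removes each guide's PAM or target, since otherwise repaired chromosomes get cut again. Arms of about 1 kb and 24 to 48 hours of recovery before selection also help. Mating into a strain lacking the target, if you have one, should restore colonies if on-target cutting is responsible.

Genotype your few survivors, as some may be edited. Failing that, introduce the donor first with a selectable marker, or try Cas12a, which Synechococcus often tolerates better.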